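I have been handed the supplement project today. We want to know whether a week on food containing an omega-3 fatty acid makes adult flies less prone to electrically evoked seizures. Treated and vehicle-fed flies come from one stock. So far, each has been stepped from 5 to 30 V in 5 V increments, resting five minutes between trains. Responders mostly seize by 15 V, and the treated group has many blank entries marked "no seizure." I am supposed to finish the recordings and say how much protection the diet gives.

What catches my eye is that every blank belongs to a fly that received weak trains before strong ones. Subthreshold trains can apparently suppress later seizures despite these rests. Genotypes can differ in that effect, and diets might too. Entering "over 30 V" could therefore credit the supplement with raising a threshold it never changed. The evidence is thin and concerns genotypes, so I need a direct check.

First I'll pilot a 20 V start in fresh flies, comfortably above where responders seize, before touching pulse width. Then I'll randomly divide each diet group between the full ladder and 20, 25, and 30 V. Both arms get 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, ending at the first seizure. I'll monitor giant fiber responses with single pulses so that failed preparations don't count as protected.

My primary outcome will be the fraction seizing, with Fisher's exact test between diets in each arm. I'll list first-seizure voltages separately for low-start responders, labeled as a selected subset. The other arm can't resolve anything below 20 V.

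To measure dependence on schedule, I'll calculate D = (treated − vehicle, low start) − (treated − vehicle, high start). Its standard error is about √Σ[p(1−p)/n], summing over the four groups, where p is the fraction seizing and n is the group size. With twenty flies each, the 95% interval will be roughly ±40 percentage points, so a nonsignificant D won't establish agreement.

If thresholds are fixed, each diet should give matching fractions across arms, and only then will I consider a censored model. Fewer seizures in treated flies under both schedules would support baseline protection. A benefit confined to the full ladder would point toward stimulation history. That ladder also takes longer, so I'll include high-start flies left mounted for an extra 15 minutes. If they behave like the other high-start flies, waiting is an unlikely explanation.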